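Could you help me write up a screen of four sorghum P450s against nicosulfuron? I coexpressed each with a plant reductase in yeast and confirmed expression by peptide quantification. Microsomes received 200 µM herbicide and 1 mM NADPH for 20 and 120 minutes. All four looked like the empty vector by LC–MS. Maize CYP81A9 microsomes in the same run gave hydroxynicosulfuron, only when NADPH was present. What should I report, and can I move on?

Report no detectable nicosulfuron oxidation by the four enzymes under these conditions, and move on. A microsomal negative needs follow-up in whole cells when the format has not been shown to work for that substrate, as when the only positive control uses another herbicide. Your CYP81A9 converted nicosulfuron itself in the same run, and microsomes are the appropriate starting point for this compound. Whole-cell feeding is therefore unnecessary. Present the controls beside the candidates, and state the incubation times, expression levels, and detection limit.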